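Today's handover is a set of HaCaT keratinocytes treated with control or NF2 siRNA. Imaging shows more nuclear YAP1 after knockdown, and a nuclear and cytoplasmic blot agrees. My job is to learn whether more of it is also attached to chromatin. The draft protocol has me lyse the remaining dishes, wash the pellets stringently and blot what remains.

Ordinary fractionation was right for localization, and imaging backs it. Stringent washing, though, could remove bound YAP1 and erase the difference. I'll first link proteins in intact, rinsed cells with the cleavable crosslinker DSP, at 1 mM in PBS for 30 minutes. Then I'll quench with Tris, extract with 6 M guanidine, wash the pellet and reverse the links with DTT. YAP1 should stay with chromatin while actin leaves. Since washout varies unaccountably between labs, I'll process uncrosslinked dishes alongside and check the trend against our images.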